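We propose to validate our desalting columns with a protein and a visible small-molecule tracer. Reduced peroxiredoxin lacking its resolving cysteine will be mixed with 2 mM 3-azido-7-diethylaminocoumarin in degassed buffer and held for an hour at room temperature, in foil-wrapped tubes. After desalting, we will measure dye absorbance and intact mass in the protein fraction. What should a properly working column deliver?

Light damage to the dye is the obvious objection, and the foil answers it. My concern is that the tracer is treated as a bystander while sharing a tube with a highly reactive group. Under such conditions a procedure can generate new species, which are then counted as something else. In some RNA sequencing libraries, for instance, a primer ends up in byproducts that pass for real tags, possibly because the copying enzyme runs to the primer's end and switches templates.

Here the cysteine can capture the tracer, and attached dye will travel with the protein through even a perfect column. Apparent carryover would be too high and recovery of unmodified protein too low, so you could reject good columns.

Millimolar azidocoumarin can react with this thiol within your hour, although no copper or alkyne is present. Expect a sulfenamide at +230.27 Da, the azide's mass less N₂, and look for sulfur loss at −32.06 Da, setting the deconvolution window to include both. Their proportions can't be predicted, so don't assume that the parent will dominate. Please include vehicle-only and thiol-blocked samples, in which both peaks should be absent. For the validation itself, replace the tracer with the corresponding aminocoumarin, or pass protein and dye through separate columns.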